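Size-exclusion chromatography is often used to count a protein's subunits. Yet elution depends on shape and dissociation as well as mass, so a six-subunit assembly can emerge where four would be expected and falsely confirm a crystal structure. Whenever different species can occupy one position, arriving there cannot establish identity.

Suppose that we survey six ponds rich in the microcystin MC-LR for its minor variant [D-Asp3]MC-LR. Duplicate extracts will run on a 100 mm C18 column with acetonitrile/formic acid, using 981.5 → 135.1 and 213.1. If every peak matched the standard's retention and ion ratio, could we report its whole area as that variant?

Our peak corresponds to the protein's elution position, and [D-Asp3]MC-LR to the anticipated four-subunit form. The alternatives are dmAdda isomers, missing an Adda backbone methyl, which can accompany MC-LR in uncertain amounts. They can coelute with the analyte and give both fragments, inflating its concentration while passing both checks. We could report only summed isomers.

An independent mass measurement settles the protein's case, but isomers weigh the same. Use fragments that reveal which part lacks the methyl.

1. Quantify on 981.5 → 539.3 and qualify on 375.2.
2. Monitor the ions 14 Da away, 553.3 and 361.2. Coincident peaks under the analyte indicate dmAdda isomers.
3. In pond extracts, calculate concentrations separately from 539.3, 375.2 and 135.1. The first two should agree, and an excess from 135.1 suggests hidden isomers.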